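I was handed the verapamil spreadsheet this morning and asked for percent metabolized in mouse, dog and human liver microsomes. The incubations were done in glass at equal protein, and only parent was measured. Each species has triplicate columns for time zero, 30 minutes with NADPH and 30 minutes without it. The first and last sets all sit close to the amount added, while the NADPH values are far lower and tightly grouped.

I will subtract within each species, using 100 × (parent without NADPH − parent with NADPH) / starting parent.

I would hesitate if one species had supplied the control for the others. Non-metabolic loss of a hydrophobic drug can differ enough between preparations to mimic all the apparent turnover. Here, though, each species has its own control, and all show nearly full recovery. The drop with NADPH clearly exceeds both background and scatter, so parent measurements are sufficient. I can go ahead and report the three depletion percentages with their replicate variation.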